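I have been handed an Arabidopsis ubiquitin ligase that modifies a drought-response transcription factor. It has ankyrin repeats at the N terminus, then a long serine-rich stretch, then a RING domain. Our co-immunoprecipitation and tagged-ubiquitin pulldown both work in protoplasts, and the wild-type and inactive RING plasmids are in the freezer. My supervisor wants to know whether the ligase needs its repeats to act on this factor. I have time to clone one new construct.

I should delete all the repeats, cutting where their predicted fold ends, and keep the serine-rich stretch. Mutating conserved residues would leave a damaged domain that could hinder a ligase able to work without it. Trimming down to the RING could mislead me too, since the stretch may help bind substrate. I will compare binding and ubiquitylation with wild type, inactive RING and empty vector. If both survive at similar expression, the repeats are dispensable in this assay. If either fails, I will check folding and try another boundary before calling them necessary.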